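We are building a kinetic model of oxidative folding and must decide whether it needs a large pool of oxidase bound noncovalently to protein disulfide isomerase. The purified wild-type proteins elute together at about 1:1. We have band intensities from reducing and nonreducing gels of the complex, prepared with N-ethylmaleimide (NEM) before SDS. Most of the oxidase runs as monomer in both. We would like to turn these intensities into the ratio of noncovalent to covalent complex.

The ratio follows from tracing where the monomer band comes from.

Let A be the fraction of oxidase associated with isomerase, L the fraction disulfide-linked in solution, and s the fraction of those links surviving preparation. The model needs R = (A − L) ÷ L.

At equal loading, reduced monomer represents all the oxidase, while nonreduced monomer represents 1 − sL. The gel therefore gives

G = 1 − (nonreduced monomer ÷ reduced monomer) = sL.

Substituting G for L assumes that s is 1. Here s can be far below one half, apparently because the active site's buried resolving cysteine evades NEM and attacks the link upon unfolding. If NEM cannot reach it, s does not depend on dose or time, so a plateau cannot establish that s is 1.

Since s cannot exceed 1, G ≤ L ≤ A, and

0 ≤ R ≤ (A − G) ÷ G.

Your data thus allow there to be no noncovalent pool at all. Going further requires removing the cause of loss.

1. Obtain A from the calibrated molar ratio on the reducing gel.
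2. Replace each resolving cysteine with alanine separately, keeping only a mutant whose adduct migrates like wild type. For human isomerase with Ero1, the relevant residue is Cys400.
3. Process mutant and wild type together with 20 mM NEM for 10 minutes at room temperature, then SDS at 95°C for 5 minutes, and compute G for each.
4. Remove the oxidase's suspected linking cysteine. Stable protein that no longer co-purifies with isomerase argues against a durable noncovalent complex.

If mutant G approaches A, bond loss is a likely source of the monomer. However, the mutation can raise L as well as s, so it does not fix R exactly, and no general value of s is known. Report A and both G values, and run the model across the whole permitted range.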